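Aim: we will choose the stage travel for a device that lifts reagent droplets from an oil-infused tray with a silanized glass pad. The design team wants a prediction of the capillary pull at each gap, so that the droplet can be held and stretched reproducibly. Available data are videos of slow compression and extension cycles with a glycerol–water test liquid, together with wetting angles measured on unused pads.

We will first extract angle and radius at both ends, and base the prediction on the pad's measured angle loop. Tray oil can travel over the droplet and form a pinning ridge on the pad. The tray end then does nearly all the sliding, while the pad's angle sweeps roughly twice its dry range without plateaus. Assuming a lubricated pad or using unused-pad angles would therefore misstate the pull. Because our coating is untested, we will check for widening by cycling sessile drop volume before and after oil contact.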